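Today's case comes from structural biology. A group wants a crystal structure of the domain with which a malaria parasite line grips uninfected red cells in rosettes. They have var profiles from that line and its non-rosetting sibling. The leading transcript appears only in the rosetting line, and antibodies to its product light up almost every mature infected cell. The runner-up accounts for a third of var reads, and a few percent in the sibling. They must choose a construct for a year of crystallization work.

Before you set up a single tray, make both proteins earn their place. The leader looks convincing only if each cell carries one PfEMP1. Should a cell carry two, the idle one rides through selection with the adhesin, and it can be just as exclusive and just as brightly stained. You could solve a beautiful structure of the wrong molecule. And a little transcription in the sibling does nothing to disqualify the runner-up.

So express both NTS-DBLα regions now. Give uninfected red cells 100 µg/ml of each for an hour on ice, and read binding by flow cytometry against known binding and non-binding domains. Raise IgG to both, and try breaking rosettes with 0.1–100 µg/ml for an hour at 37°C, including an irrelevant IgG.

Crystallize the variant that is on the surface, binds red cells and elicits disrupting antibodies. Failing both functional tests suggests a passenger, whereas failing only disruption leaves the question open.

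Dual display is unusual and thinly documented, so check for it with cross-adsorbed antibodies in two colors.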